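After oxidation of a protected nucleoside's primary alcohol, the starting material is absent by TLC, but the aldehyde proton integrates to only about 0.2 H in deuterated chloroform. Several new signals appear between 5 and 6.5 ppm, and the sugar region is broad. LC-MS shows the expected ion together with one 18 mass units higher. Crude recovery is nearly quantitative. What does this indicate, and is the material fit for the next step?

The oxidation has almost certainly worked, and most of your aldehyde is present as its hydrate. This is normal for nucleoside 5′-aldehydes, and the material is usually fit to use after drying.

The hydrate's methine and hydroxyl protons account for new signals in that region, while reversible hemiacetal oligomers explain the broadening. The ion 18 units higher agrees, although it is weak evidence alone because hydrate forms in the LC eluent and an ammonium adduct can look similar.

I would proceed as follows.

1. Coevaporate three times with dry toluene, adding dry acetonitrile if needed for solubility, with the bath below 40 °C. Then leave it under high vacuum for an hour or two. Avoid methanol, ethanol and ethanol-stabilized chloroform, which form hemiacetals.
2. Repeat the NMR in dry solvent. Growth of the signal near 9.5 to 9.8 ppm at the expense of the new ones confirms the diagnosis, and it need not reach a full proton.
3. If doubt remains, treat 10 to 20 mg with a stabilized Wittig ylide. Clean formation of the unsaturated ester is the best measure of usable aldehyde.
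4. Use the rest promptly, without chromatography.

Stabilized Wittig reactions, reductive aminations, oxime formation and Pinnick oxidation generally tolerate the hydrate, because it replenishes the aldehyde as that reacts. Organometallic additions, dibromoolefination and strongly basic olefinations need thorough drying, as the water consumes reagent. If coevaporation is insufficient, try a brief azeotropic reflux in toluene on a small portion first.

The alternative worth excluding is elimination to the 3′,4′-unsaturated aldehyde, which also gives a signal near 6 ppm. It would show a sharp aldehyde singlet and a mass lacking the 3′ substituent, and drying would not reverse it. Your data do not favor it, but if it appears, repeat the oxidation with less exposure to base and heat.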